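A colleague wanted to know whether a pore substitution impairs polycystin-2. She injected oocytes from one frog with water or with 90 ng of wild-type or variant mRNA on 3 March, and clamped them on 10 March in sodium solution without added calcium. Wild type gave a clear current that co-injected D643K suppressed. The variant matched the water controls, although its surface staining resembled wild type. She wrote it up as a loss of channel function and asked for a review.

Her reading is sound. A flat polycystin-2 trace misleads when it is taken early, because even 90 ng of wild-type mRNA can yield nothing at days 3–5. That tempts people toward F604P, whose response to polycystin-1 can be the reverse of normal. Her dates are seven days apart, however, and wild type was conducting in the same batch. She needs neither a longer incubation nor an activating background. She should subtract the water-control mean, compare the groups as usual, confirm with another frog, and report loss of function in this assay.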